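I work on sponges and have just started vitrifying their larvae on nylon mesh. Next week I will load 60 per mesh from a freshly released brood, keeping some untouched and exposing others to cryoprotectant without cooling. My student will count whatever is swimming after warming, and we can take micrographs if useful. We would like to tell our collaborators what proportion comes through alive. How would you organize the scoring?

Compare the volumes of your warmed swimmers with those of untouched larvae of the same age before calling any count survival. Coral larvae can apparently come apart during vitrification into pieces that look and swim like miniature larvae, letting one individual score several times. The observations are sparse, and I can't say whether sponges do it, which is why you need those micrographs.

Have your student confirm each load before cooling and film a full day after warming. Only bodies of normal shape that make forward progress should be tallied. Photograph an unbiased sample, ideally 100 per group, in shallow wells with a flat water surface and a micrometer scale. Halve each body's long and short axes to get b and c, then use V = (4/3)πb²c. If your larvae aren't flattened spheroids, trust only ratios between groups of matching shape.

Suspect breakage if warmed swimmers are much smaller than both control groups. Getting fewer than 60 back is no reassurance, as some larvae may die while others split. Send your collaborators the swimmer percentage and the median volume ratio together, explaining that with reduced sizes, true survival could be considerably lower.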